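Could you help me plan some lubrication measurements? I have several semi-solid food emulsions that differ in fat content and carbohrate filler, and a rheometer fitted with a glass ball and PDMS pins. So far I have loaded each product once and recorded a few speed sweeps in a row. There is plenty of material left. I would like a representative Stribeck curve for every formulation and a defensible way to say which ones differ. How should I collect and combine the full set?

Base each curve on the first sweep from several fresh aliquots. Sliding appears to break these emulsions and deposit a persistent fat film, making the low-speed friction peak lower and narrower on subsequent sweeps. Some formulations change much more than others. If you pool everything, or discard the first sweep as a warm-up, you can understate both friction and the differences you are after, however repeatable the remaining traces look.

1. Clean the contact and load new material for every replicate. Keep handling and resting time fixed, and do no running-in with the sample present.

2. Record three ascending sweeps per aliquot.

3. At each speed, average the friction coefficient across aliquots, keeping the sweep numbers apart. Give the standard deviation across aliquots, or across independent batches if you have them. Present the first-sweep mean as the product's curve, and display the other two separately.

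4. Examine each first sweep before smoothing or trimming. A local dip, perhaps around 0.3–0.5 mm/s depending on your instrument, may signal coalescence, and readings past it may describe altered material.

5. Measure each aliquot's change as (μ₁ − μ₃)/μ₁, using peak friction in sweeps one and three. There is no established general value. A small fall with a steady peak width and no dip suggests shear stability.

6. Compare first sweeps at the boundary peak and at speeds chosen beforehand. Include some within 2–200 mm/s, the range proposed for eating, where differences may be smaller. Check whether the ranking survives in later sweeps.

7. Run a stable Newtonian oil through the same procedure on fresh pins. If it drifts similarly, condition and clean your pins before loading food.

The evidence is mostly from model spreads, and coalescence is inferred from curve shapes, so check by microscopy before and after sliding. First sweeps are not proven to predict mouthfeel better. Later ones are suitable if you want to study the sheared film, or if controls show that only the surfaces change.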